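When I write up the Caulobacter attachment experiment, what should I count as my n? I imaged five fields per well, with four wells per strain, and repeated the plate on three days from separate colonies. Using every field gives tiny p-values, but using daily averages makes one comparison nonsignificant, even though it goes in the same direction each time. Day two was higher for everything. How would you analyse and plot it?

Your n is three, the independent days. Fields and wells are subsamples, so those tiny p-values overstate the evidence.

1. Average fields within wells, then wells within each strain and day.
2. Log-transform those means if day two scaled everything up proportionally.
3. Fit an ANOVA with strain and day as factors, using Dunnett's test against wild type. For two strains, use a paired t-test. Either removes the shared day effect, which may be hiding your difference.
4. Plot wells faintly and daily means prominently, coloured by day and connected across strains.

Report fold changes with 95% confidence intervals. If that comparison remains nonsignificant, call it consistent in direction but uncertain. If it's central to the paper, fix a number of additional days in advance, since more fields will barely help.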